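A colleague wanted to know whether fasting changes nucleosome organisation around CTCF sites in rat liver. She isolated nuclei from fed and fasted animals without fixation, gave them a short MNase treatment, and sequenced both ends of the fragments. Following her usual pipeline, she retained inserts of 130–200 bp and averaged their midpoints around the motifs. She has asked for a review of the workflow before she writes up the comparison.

The size filter needs to change. In chromatin prepared this way, CTCF-bound sites can give fragments of roughly 122–137 bp, with a tail reaching into the core nucleosome range. Her filter admits part of that population, so a dietary effect on binding could appear as a gain or loss of nucleosomes.

She should make two profiles, one from 162–188 bp for flanking nucleosomes and one from 122–137 bp for the central particle. The intervening 138–161 bp reads, including the textbook 147 bp class, should be left out of the flanking profile. This costs depth, but a short digest leaves enough linker on many nucleosomes to lift them clear of the overlap.

Those numbers were not established for liver, and findings vary between laboratories. She should therefore graph insert length against midpoint distance from the motif in the group with the strongest binding. The nucleosome cutoff belongs above the point where the central cluster fades, but low enough to preserve the flanks. Her overall insert histogram cannot show this, because other loci swamp it.

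Next, she should apply the chosen windows unchanged to similarly digested livers. Each class is tallied by midpoint in 10 bp bins, smoothed over three bins and divided by its mean over the plotted interval, giving relative positioning. At bound sites, short fragments should peak centrally and long ones should form arrays around a gap. Clustering by central signal in the more strongly bound group, then displaying both classes for those clusters under both diets, will expose subsets that the average conceals.

Finally, the gap could hide fragile nucleosomes. She needs H3 ChIP at light and heavier digestion, where a drop in central H3 would point to them. She also needs CTCF ChIP from fed and fasted livers, since neither the arrays nor the central peak can establish whether CTCF has left.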